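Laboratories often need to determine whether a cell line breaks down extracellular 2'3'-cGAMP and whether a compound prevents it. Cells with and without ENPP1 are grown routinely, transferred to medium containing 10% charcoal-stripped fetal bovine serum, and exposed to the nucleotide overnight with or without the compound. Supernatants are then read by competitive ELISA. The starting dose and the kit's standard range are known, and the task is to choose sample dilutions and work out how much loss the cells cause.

The detail that matters is that the serum is charcoal-stripped. Ordinary fetal bovine serum degrades cGAMP through soluble ENPP1. Since stripping targets small lipophilic molecules and spares most protein, one might expect the same of stripped serum, yet it can lack the activity. Most added cGAMP should then last the night unless the cells provide active ENPP1. Dilutions chosen for near-total loss may be too small by tenfold or more.

1. Wash off the growth medium thoroughly and add the stripped-serum medium. Omit any protective inhibitor, which would block the cellular enzyme under study.
2. Prepare cell-free wells, and include ENPP1-expressing cells as a positive control.
3. Apply the test compound 30 minutes before adding cGAMP at 100 ng/mL, roughly 150 nM. Sample immediately and after about 20 hours.
4. Set each dilution factor to the expected concentration divided by the midpoint of the standard curve. Cell-free, ENPP1-negative and fully inhibited wells should remain near the input, so a 2 ng/mL midpoint calls for 1:50 at both times. Add less diluted samples for ENPP1-positive or uncharacterized cells.
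5. Calculate recovery as the final concentration divided by the time-zero concentration. Cell-dependent loss is 1 − (recovery with cells / cell-free recovery).

Poor recovery in medium alone casts suspicion on the serum lot. Loss confined to wells with cells calls for a check on carryover of ordinary serum and a test of whether an ENPP1 inhibitor restores recovery. In mixed cultures, macrophages may provide the enzyme even when the tumor cells do not.

Support for this stability is limited to one commercial product, and neither the reason for it nor an exact half-life is established. Each new lot therefore needs its own cell-free check. The stability does not extend to ordinary serum or to blood, which should be collected directly into an ENPP1 inhibitor.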